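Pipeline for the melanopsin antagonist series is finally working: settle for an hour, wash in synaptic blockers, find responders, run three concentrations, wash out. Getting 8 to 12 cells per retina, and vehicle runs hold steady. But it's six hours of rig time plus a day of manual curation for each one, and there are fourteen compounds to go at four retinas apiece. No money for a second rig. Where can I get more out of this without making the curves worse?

Tackle curation first, since it costs you 56 days against 336 hours on the rig. I'd make these changes in order:

1. Curate only responders. Sort each run as one concatenated recording, automatically select units from their predrug light response, and review just those for refractory violations and drift. Validate against three retinas you've already curated, checking that the curves match.

2. Get more cells per run. If there's uncovered array, mount pieces from two animals together. They share a bath, so still test each compound on at least two days with fresh dilutions.

3. Overlap the waiting. Add blockers during the last half of settling to save 20 to 30 minutes, confirming the baseline with a vehicle run. Keep the second eye dark and oxygenated for a second shift if someone can cover it, remembering that both eyes count as one animal.

4. Screen before running curves. If you expect inactive compounds, test the top concentration on two retinas and advance only the hits. Skip this if most should work.

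5. Reserve full washout for one or two retinas per compound, since your vehicle runs are steady. Keep interleaving those controls.

Leave drug equilibration and dark recovery between steps alone, because shortening either can shift apparent potency.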